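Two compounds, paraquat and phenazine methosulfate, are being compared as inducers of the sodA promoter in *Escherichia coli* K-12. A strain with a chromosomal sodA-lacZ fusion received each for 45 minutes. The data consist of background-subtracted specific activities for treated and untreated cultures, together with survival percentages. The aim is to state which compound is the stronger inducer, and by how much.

Let untreated activity equal one. At harvest, a share p of it predates the exposure period, and 1 − p is new. Suppose treatment multiplies mRNA by m and translation per message by t, leaving a fraction s of enzyme active. At similar growth rates, the observed fold is approximately:

F = s × [p + (1 − p) × m × t].

We want m, but s and t can vary between compounds. Halving s halves F, enough to reverse a close ranking. Even without damage, p compresses induction. Survival, solvent and promoterless controls supply none of these unknowns.

Hence obtain m directly by RT-qPCR of sodA and lacZ, using triplicate cultures, a stable reference and controls lacking reverse transcriptase. At near-perfect efficiency, m = 2^(ΔCt untreated − ΔCt treated), with ΔCt = Ct(target) − Ct(reference). The ratio of the two sodA values answers the question.

Because s and t are poorly documented, accept F only after two tests show no loss. Probe s by exposing preformed enzyme to each compound or solvent for 45 minutes. Probe both by comparing activity with mRNA in a treated constitutive fusion. Never substitute extract retention for s, especially as these compounds depend on cellular metabolism to generate superoxide.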